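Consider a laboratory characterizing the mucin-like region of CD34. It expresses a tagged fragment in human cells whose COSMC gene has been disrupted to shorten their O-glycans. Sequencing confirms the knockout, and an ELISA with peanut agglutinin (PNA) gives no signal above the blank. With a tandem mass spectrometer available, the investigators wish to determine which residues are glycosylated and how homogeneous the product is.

Mucin-type glycans begin as a single GalNAc on serine or threonine, called Tn. The synthase C1GALT1 adds galactose to form core 1, and relies on the chaperone COSMC for folding. Disrupting COSMC therefore yields mostly Tn, but the synthase gene survives, and mass spectrometry sometimes reveals minor core 1 in PNA-negative material. Software told to consider only Tn will miss those molecules and portray a purer product than exists.

Begin by matching the genotype to the purpose. Where core 1 cannot be tolerated, use a complete C1GALT1 knockout and verify its product. Otherwise, isolate the protein through its tag or with Jacalin, which binds both structures. The Tn-binding lectin VVA can bias the sample against core 1.

The decisive step is the search. From the outset, specify HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable modifications of serine and threonine. Permit both on one peptide, with a limit high enough to occupy all sites. If the sample was not desialylated and yields ions at m/z 274.092 or 292.103, include sialylated forms at +291.0954 Da per NeuAc.

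Next, validate the matches. Each core 1 places a precursor 162.0528 Da above the corresponding all-Tn form, and the oxonium ion at m/z 366.140 supports the assignment. Electron-transfer fragmentation is needed for localization, because core 1 and a separate Tn together equal the mass of one galactosylated core 3. Sites that remain unresolved are reported as ambiguous.

Finally, examine the peptide spectra, and any intact mass spectrum, for hexose increments still unaccounted for. Relative intensities are only a rough guide, as glycoforms do not ionize equally.

The evidence for residual core 1 is limited and varies among laboratories. Its level has not been quantified, and the idea that some synthase folds without COSMC is untested. Investigators should use these steps to establish whether their own preparation contains it.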